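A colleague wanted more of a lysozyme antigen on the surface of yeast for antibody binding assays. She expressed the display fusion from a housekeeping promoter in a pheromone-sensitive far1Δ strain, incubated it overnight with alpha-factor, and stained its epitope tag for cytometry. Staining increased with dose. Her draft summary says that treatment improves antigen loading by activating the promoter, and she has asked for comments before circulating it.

The loading claim stands, and she should support it with uncorrected, background-subtracted staining, because the additional antigen is really there.

The promoter claim does not follow. In sensitized yeast, overnight pheromone exposure can roughly triple displayed protein without specific promoter regulation. This effect rises with dose, survives FAR1 deletion and requires Ste12, so even a ste12Δ control would not decide the matter. Its mechanism remains unresolved.

To test her explanation, she should express the same fusion from two other constitutive promoters at the same locus in the same background. These strains and a nondisplaying strain need identical treatment and staining, with shmoos retained during gating. After subtracting the matching background, she should divide linear signal by side scatter and compare treated with untreated cells. The controls must return to about one for this adjustment to be trusted. Dividing her raw fold change by theirs, with both errors propagated, provides a second estimate.

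Only a corrected value clearly above one would suggest activation and justify mRNA confirmation. For now, the summary should claim only more antigen per cell.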